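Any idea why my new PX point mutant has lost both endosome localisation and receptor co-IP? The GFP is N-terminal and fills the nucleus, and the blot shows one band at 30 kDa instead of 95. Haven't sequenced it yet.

Your construct is most likely making little more than GFP, because of a premature stop or frameshift introduced during mutagenesis. GFP alone is about 27 kDa and enters the nucleus freely, so this would explain the band, the localisation and the lost co-IP together. These results don't yet tell you anything about your intended mutation.

Send the plasmid for whole-plasmid sequencing before repeating anything. Look first at the GFP junction and the start of the insert, since a 30 kDa product should end around there, and check the mutagenic primer region for indels or duplications. The next possibility is a deleted insert or an empty GFP vector picked up by mistake, which a diagnostic digest beside the wild-type plasmid will reveal today.

In either case, sequence two or three other colonies, as you may already have a correct clone. If they share the error, check the primers and parent plasmid, then remake the mutant from verified wild type. Confirm a 95 kDa band before imaging or doing another co-IP.

If the sequence is entirely correct, the mutation may destabilise the protein, leaving protease-resistant GFP behind. Lyse cells directly in hot SDS sample buffer alongside wild type to exclude cleavage during handling. If full-length protein is still missing, try a milder substitution or another exposed residue in the lipid-binding pocket.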